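When does a sample stop changing? Certainly not when you cap the tube. Put citrated blood on a gentle mixer and its platelets begin sticking together. The analyser finds fewer and fewer single ones, and within a few hours a healthy person can appear mildly short of platelets.

Even a refrigerator may not stop things. Particles made from messenger RNA and a membrane-active peptide can become less damaging to cells over weeks in the cold, probably because less peptide remains free. These are different processes, but in both, elapsed time changes how much of the starting form you have.

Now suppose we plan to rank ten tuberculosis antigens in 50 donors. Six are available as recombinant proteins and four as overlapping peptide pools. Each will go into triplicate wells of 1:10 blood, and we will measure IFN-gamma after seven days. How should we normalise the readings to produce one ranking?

Think of the incubator as our mixer, and intact antigen as our single platelets or free peptide. We have two kinds of starting material, and they needn't disappear at the same rate. As it happens, proteins seem to last better in blood, whereas short peptides are probably destroyed by proteases before they can sustain a week's response. Our four pools could sink to the bottom of the list whatever their merits. Dividing by the mitogen response won't rescue them, because that says nothing about antigen survival.

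So don't rank across formats. For seven-day whole blood, get the remaining four as proteins, and run all ten at 5 µg/mL with endotoxin below about 0.1 EU/mL. Alternatively, get all ten as peptides and test them overnight. Results from different laboratories conflict, so first try one known antigen in both forms at both times, in sensitised and unexposed donors. Then subtract each donor's background and rank within a single format.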